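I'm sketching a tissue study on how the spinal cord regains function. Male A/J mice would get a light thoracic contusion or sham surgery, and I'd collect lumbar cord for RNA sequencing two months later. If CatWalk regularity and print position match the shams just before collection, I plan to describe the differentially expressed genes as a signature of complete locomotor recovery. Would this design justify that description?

The strain is A/J, which undermines my definition of recovery. At this stage, mildly contused males can resemble shams on both of my measures and still be impaired. I could end up sequencing a persistent deficit and calling it repair. The shams themselves have abnormal paw placement and roughly 50% regularity, a baseline that probably obscures the placement effect and might obscure the other as well.

So the label needs better evidence before I take any tissue. I'll check a few animals before surgery, then get three or more unbroken crossings from everyone in the final week, keeping the speeds. From those I'll extract four-paw support and girdle support, meaning time on just the front pair or just the hind pair. Both respond to this injury. Each gets compared with the A/J shams, with and without speed adjustment, because slower walking also changes support times. I'll add Basso Mouse Scale scoring too.

I expect altered support and subnormal Basso scores, so I'll reframe the project around chronic mild injury and drop "complete recovery" from the aim.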